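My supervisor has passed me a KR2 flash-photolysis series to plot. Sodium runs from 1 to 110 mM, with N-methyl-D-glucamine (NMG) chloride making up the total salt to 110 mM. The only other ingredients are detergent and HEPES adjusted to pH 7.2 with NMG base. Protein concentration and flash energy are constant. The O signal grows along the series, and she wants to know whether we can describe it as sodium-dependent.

Could the replacement cation be contributing? That happens with KCl, because KR2 weakly pumps potassium and gains a little O signal from it. These buffers contain no potassium, though, and NMG isn't transported, so no additional baseline is needed.

I'll plot amplitude against sodium as usual and call the signal sodium-dependent. That describes the spectrum only, since O can change independently of transport and its loss wouldn't establish proton pumping. Results vary among labs, so I'll check that our replicates agree as I plot them, then send her the figure.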